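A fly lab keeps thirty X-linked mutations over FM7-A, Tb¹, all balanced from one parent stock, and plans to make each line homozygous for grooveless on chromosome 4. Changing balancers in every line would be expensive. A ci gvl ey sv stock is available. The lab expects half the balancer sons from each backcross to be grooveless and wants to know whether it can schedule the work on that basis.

Question 1. Why might the expected sons never appear?

This balancer can be an X;4 translocation, with its X tip and rDNA on an unmarked fourth. Bar and Tubby follow only the main piece. In an affected stock, balancer sons with two grooveless fourths lack essential tip genes and die, whereas their heterozygous sisters can survive.

Question 2. How can the lab find out before rebuilding thirty lines?

Not every copy of the stock is known to be affected, so a test is worthwhile. Mate balancer females from the parent stock to ci gvl ey sv males, then mate their balancer daughters to such males again. Examine about 50 balancer sons and their balancer sisters, preferably with a different balancer tested in parallel.

Question 3. What should each outcome lead to?

If about half the sons display the recessive traits, keep the original schedule. If some sisters display them but no sons do, assume the translocation. Then allow a few extra generations to try another X balancer, replacing the old fourth chromosomes as well.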